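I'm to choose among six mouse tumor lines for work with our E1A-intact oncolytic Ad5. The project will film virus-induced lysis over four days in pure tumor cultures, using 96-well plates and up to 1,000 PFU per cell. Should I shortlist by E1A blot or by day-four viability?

Viability reports the end of a long chain, and such readouts miss whatever begins without finishing. Microtubule diffraction similarly overlooks bound motor proteins that wobble, because it needs order as well as binding.

So some survivors may well be infected. They could express E1A, raise MHC I and CD80, and even respond to treatment in mice. For an immune study, I'd keep them on E1A alone.

But could finding them change this shortlist? I have to film the virus lysing cells. A line that admits it and stays healthy is as useless for that as one that excludes it. I'll run the day-four viability assay against mock-infected wells, skip the blots, and shortlist the lines that die.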